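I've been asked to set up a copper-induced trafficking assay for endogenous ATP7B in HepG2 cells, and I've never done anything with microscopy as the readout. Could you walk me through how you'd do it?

I'd compare low and high copper in fixed cells, measuring how much ATP7B leaves the trans-Golgi network for vesicles.

Seed well-dispersed HepG2 on collagen-coated number 1.5 coverslips, aiming for 50 to 60% confluence after two days, as clumps image badly. Treat overnight with 200 µM BCS, a copper chelator. Keep one set in BCS, and wash the others into 100 µM copper chloride for two to four hours. Return one copper set to BCS for about four hours to show reversibility.

Fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for ten and block in 3% BSA. Stain overnight at 4°C with rabbit anti-ATP7B, starting around 1:200, and mouse anti-golgin-97. Wash, add anti-rabbit 488 and anti-mouse 568 at 1:500 for an hour with DAPI, wash and mount. Pilot the staining first with secondary-only and ideally ATP7B siRNA controls, because endogenous signal can be faint.

Ask your facility to help set up 63x confocal stacks, keeping settings identical and unsaturated. Choose fields using the Golgi channel to avoid bias. In Fiji, measure the fraction of each cell's background-subtracted ATP7B inside a golgin-97 mask, for about 50 cells per condition in three independent experiments. It should fall with copper.

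If staining fades with copper, the protein may just be spread too thinly to see. This happens with the related pump ATP7A and may apply to ATP7B, so compare BCS and copper lysates by Western blot before calling it degradation.

For canalicular delivery specifically, grow the cells four or five days to polarise and co-stain MRP2.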